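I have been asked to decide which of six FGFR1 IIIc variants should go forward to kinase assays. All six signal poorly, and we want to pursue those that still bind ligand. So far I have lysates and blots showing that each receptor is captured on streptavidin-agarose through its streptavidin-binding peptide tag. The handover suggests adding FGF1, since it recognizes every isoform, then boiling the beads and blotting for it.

My shortlist depends on that band reflecting receptor binding. FGF1 can stick to this resin directly, so I could send a binding-dead variant into weeks of kinase work. Subtraction won't rescue me if background dominates. I'll start with FGF2 despite its greater positive charge, using 5 µg per sample and washing with lysis buffer containing 0.3% Nonidet P-40, followed by PBS. The evidence is slim, so I'll first check that identically treated empty beads hold far less FGF2 than wild-type beads. Only then will I shortlist by (receptor-bead ligand − empty-bead ligand) / captured receptor.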